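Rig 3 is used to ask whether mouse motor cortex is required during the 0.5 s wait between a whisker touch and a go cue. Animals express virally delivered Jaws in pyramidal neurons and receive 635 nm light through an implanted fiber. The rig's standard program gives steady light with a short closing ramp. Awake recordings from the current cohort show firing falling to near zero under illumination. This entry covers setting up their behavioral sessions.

1. Load the standard steady-light program, because Jaws inhibits the cells that express it for as long as they are lit. Searching for a minimal pulse rate matters when ChrimsonR excites GABAergic neurons, where fast trains can leave the circuit inhibited into the next epoch. These mice have a direct inhibitory opsin in pyramidal cells, so that concern does not apply.
2. Keep the ramp and finish it before the go cue, since abrupt offset encourages rebound.
3. Interleave unlit trials and trials lit during the intertrial interval to detect nonspecific effects, and run the sessions as usual.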